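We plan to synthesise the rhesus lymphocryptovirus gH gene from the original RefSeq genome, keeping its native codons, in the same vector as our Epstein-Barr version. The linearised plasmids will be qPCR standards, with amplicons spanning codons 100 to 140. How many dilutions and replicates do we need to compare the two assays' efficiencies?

Building from a single record means inheriting its mistakes, and this one has a probable assembly error near codon 614. It keeps the frame, removes a cysteine and severely impairs expression, so a comparison of protein yields would need an independently checked sequence, however well matched the constructs were.

To mislead you, though, that segment would have to be translated or fall within your amplicon. You are making no protein, and your primers sit roughly 1,400 bases away. The plasmid will carry the error without changing either efficiency.

Go ahead with ordinary standard curves. Run six tenfold dilutions in triplicate with no-template controls, repeat with fresh dilutions on three days, and compare the efficiencies calculated from the slopes.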